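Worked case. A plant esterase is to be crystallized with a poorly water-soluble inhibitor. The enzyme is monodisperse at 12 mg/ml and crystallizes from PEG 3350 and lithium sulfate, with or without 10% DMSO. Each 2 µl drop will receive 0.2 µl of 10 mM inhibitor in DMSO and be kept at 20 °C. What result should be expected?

Solvent damage to the enzyme comes to mind first, but the drop's 9% DMSO is within its known tolerance.

The same figure matters more to the inhibitor, whose solvent is being diluted elevenfold. A solute that needs organic surroundings often comes out once they become mostly water. Here nearly millimolar inhibitor meets a sulfate solution, so precipitate without crystals is a real possibility, and could be misread as a complex that will not crystallize.

With a kinase inhibitor, such precipitation can prevent growth, and replacing the stock solvent can restore it, probably through micelle formation. For an esterase this remains a suspicion to test. Prepare a second 10 mM stock in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Add each stock at 0.2 µl per 2 µl drop, including ligand-free and protein-free controls. If only the DMSO stock precipitates without protein, pursue the Cremophor version, and verify binding with an omit map.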